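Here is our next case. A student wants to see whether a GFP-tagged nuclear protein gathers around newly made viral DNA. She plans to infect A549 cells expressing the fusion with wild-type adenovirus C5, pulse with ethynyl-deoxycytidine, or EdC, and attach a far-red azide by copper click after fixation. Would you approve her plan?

You may remember that EdC fails to reveal replicating adenoviral DNA in HEK293 and HER911 cells. There you need 50 µM vinyl-deoxyuridine and the acridine orange–tetrazine AO-6MT. But look at her host. She has A549 cells, where EdC labels viral replication compartments perfectly well. Her far-red dye also stays clear of GFP, whereas acridine orange would overlap with it. So tell her to go ahead: give 2.5 µM EdC for four hours during replication, fix, and click on the far-red azide, with a no-analog coverslip alongside.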